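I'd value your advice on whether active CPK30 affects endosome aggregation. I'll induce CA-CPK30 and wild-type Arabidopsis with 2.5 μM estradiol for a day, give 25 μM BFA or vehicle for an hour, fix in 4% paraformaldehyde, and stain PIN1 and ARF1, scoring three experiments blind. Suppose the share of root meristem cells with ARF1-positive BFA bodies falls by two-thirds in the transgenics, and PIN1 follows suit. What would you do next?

BFA blocks sensitive ARF guanine nucleotide exchange factors, notably GNOM. In Arabidopsis roots this stalls recycling and draws the trans-Golgi network and early endosomes into large aggregates, with Golgi stacks around them. ARF1 labels these bodies as a peripheral protein that cycles on and off membranes, while PIN1 is an integral membrane cargo trapped inside them.

That makes me wonder whether the kinase could simply displace ARF1, leaving aggregates that you no longer see. If that were all that happened, though, PIN1 should still collect in them, since it cannot drop off into the cytosol. You have both signals falling together. To hide normally formed bodies, the kinase would have to remove ARF1 and also keep PIN1 out, to a similar extent. Your vehicle-treated transgenics will already show whether ARF1 keeps its usual puncta, so any wholesale displacement would be visible in the slides you have. With estradiol given to both genotypes and a two-thirds fall across three blind experiments, I would take the result as showing that active CPK30 reduces BFA-induced endosome aggregation.

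Next I would work out how it does so. Run a BFA time course, say 30, 60 and 120 minutes at 25 and 50 μM, and measure body size and number per cell as well as the share of positive cells. That will tell you whether aggregation is delayed, less sensitive to the drug or largely blocked. Live imaging with FM4-64 would show which step changes, by separating early uptake from the later clustering of endosomes, and a washout would let you follow how the bodies that do form disperse.

I would then compare an inducible kinase-dead version at a similar expression level. If it behaves like wild type, you have good reason to start looking for CPK30 substrates among the trafficking regulators.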